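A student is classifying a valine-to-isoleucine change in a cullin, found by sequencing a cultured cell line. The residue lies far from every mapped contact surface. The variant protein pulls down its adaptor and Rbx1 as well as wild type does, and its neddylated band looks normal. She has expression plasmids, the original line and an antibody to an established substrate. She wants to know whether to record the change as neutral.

**1. She should first measure adaptor–substrate binding with the variant present. How?**

She should compare empty vector, wild type and variant at matched expression, pull down the adaptor, and divide recovered substrate by recovered adaptor. Brief proteasome inhibition beforehand equalizes inputs, since accumulated substrate can hide weak binding.

**2. Why are her existing results insufficient?**

They show only that the ligase assembles. Even a mild substitution away from known interfaces can leave assembly intact yet prevent degradation, apparently by loosening the adaptor's hold on substrate. Evidence for this is narrow, so she should test her variant without presuming it defective.

**3. What would justify calling it neutral?**

Binding should be normal, and the variant should lower substrate as well as wild type does at a nonsaturating dose. She should also deplete the cullin and adaptor separately in the original line and several wild-type lines. Substrate should rise in all of them. If it rises only in the controls despite effective depletion throughout, the pathway in her line is probably already inactive.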